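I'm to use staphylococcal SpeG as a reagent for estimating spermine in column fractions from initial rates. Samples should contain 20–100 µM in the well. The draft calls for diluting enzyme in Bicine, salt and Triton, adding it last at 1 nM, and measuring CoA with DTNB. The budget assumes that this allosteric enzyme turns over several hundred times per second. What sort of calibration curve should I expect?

I'm borrowing a turnover number without asking what state the protein must be in to deliver it. Here the analyte is also the allosteric ligand, and the enzyme sees none until the clock starts. If a ligand has to organise its catalyst first, a freshly mixed reaction can run far below the advertised speed.

Spermine binds between SpeG's subunits, orders a loop and alters assembly, which probably readies it for catalysis. Primed enzyme half-saturates near 60–70 µM and gives a hyperbola. Enzyme from plain buffer can turn over tens of times more slowly, need millimolar spermine and respond sigmoidally. My samples would all sit at the foot of that curve. So I expect a nearly flat calibration, perhaps indistinguishable from the blank, and I might wrongly write SpeG off as insensitive.

I'll rewrite the draft so that the enzyme is never diluted without spermine: 4 mM at 100 µg/mL, then 0.4 mM in a 40× stock. That stock goes twentyfold into each double-strength standard or sample. It contributes 10 µM final spermine, which is substantial here, so I must count it in every well. I'll lengthen the pre-incubation until rates level off, then start 50 µL with 50 µL of 2 mM acetyl-CoA, cutting enzyme or time to keep consumption near 10%.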